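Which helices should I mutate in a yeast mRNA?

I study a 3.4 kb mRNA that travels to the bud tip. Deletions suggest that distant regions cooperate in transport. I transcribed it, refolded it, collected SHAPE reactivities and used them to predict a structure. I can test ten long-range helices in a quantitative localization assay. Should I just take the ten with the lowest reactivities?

Best answer: First fold the sequence again without SHAPE. Your reactivities describe the dominant refolded conformation. A helix that forms briefly, or needs transport proteins, may be open in that sample and get penalized out of the model. Extra sampling or small parameter changes may not bring it back.

Run both folds at full length with no pairing distance limit, and sample suboptimal structures. Sort long-range helices into shared, SHAPE-only and thermodynamics-only classes. Rank by pairing probability within each, then take perhaps four, three and three. Keep thermodynamics-only candidates even when a strand is reactive or has a local partner, since a hidden contact could look just like that.

For each helix, mutate each strand separately, then combine the changes to restore pairing. Express localization as a fraction of wild type. A double mutant clearly above both singles and their product supports the helix.

The evidence for this approach is thin and the split is untested, so track which classes give you rescues. Pairings absent from both folds remain possible.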